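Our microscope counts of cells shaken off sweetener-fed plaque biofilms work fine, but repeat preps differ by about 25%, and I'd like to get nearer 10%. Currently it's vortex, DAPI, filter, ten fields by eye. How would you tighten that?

I'd work on dispersal first, because vortexing leaves plaque in clumps and chains that make both subsampling and fields uneven. Vortex with glass beads for a minute, then sonicate on ice, starting with three 10 second probe pulses at low power, or about five minutes in a bath. Run a short time course and use the point where counts plateau. Xylitol can make sucrose-grown Streptococcus mutans biofilms harder to break up, apparently by binding cells more tightly to the matrix. Mixed plaque may differ, but check each feed for leftover clumps and give all groups the time the toughest needs. Fixing first in 2% formaldehyde helps cells survive sonication, and dextranase can help with sucrose-fed samples. Stain a harvested surface once to check that the cells are coming off.

Next, count at least 400 cells over 20 or more fields, diluting to about 20 to 40 per grid. Counting error alone is 10% for 100 cells and 5% for 400. Use preset stage positions across the filter, a fixed rule for edges and dividing cells, and coded slides. Filter at least 2 to 5 ml over a damp backing filter for an even spread, and mix immediately before taking each aliquot.

To see where the remaining error lies, make three filters from one suspension and compare their spread with that of three separate biofilms. If the filters disagree, keep working on dispersal and counting, and average duplicates. Photographing fields and counting in Fiji with fixed settings makes the extra numbers manageable. If the filters agree, the variation comes from growth or harvest, so standardize rinsing and time since the last feed, and normalize to surface area.

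Around 10% is realistic for repeat preps of one suspension, but separate biofilms often vary more. At a 25% standard deviation, averaging six gives a standard error near 10%.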